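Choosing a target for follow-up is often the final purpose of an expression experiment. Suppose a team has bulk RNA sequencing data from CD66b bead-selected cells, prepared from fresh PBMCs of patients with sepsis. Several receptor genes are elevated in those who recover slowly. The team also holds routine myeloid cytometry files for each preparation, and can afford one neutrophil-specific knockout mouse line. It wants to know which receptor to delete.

CD66b-selected PBMCs in sepsis can contain two lineages: CD66b-high CD14⁻ granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells. Both count as pure by CD66b staining. Ranking by fold change could therefore lead the team to delete a monocyte receptor in neutrophils.

First reopen the cytometry files and plot CD66b against CD14 on live singlets, retaining monocytes. Use fluorescence-minus-one controls for positivity and the visible populations for intensity boundaries. Record each patient's monocytic fraction, f. Its RNA contribution is fr/(fr + 1 − f), where r is RNA yield per cell relative to granulocytes. With an illustrative r of 4, a fifth of the cells supplies half the RNA.

Next, see whether the candidates, VCAN and CSF1R rise with f, and refit the recovery comparison with f as a covariate. Confirm surviving candidates in sorted CD66b-high CD14⁻ cells before commissioning the mouse. If CD14 was never stained, treat their source as unresolved until then. How often substantial mixing occurs is poorly known, so no assumed fraction can replace measurement.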